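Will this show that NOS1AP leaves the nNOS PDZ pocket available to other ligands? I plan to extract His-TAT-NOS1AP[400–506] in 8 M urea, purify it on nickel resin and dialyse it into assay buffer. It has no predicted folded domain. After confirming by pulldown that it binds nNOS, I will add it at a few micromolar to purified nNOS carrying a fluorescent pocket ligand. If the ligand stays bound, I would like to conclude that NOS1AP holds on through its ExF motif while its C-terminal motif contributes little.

Purify the fragment natively, with lysozyme-based lysis, before drawing that conclusion. A denaturing preparation of this construct competes for the PDZ pocket about thirtyfold more weakly than native material, so your ligand could stay bound because of how you made the reagent.

The pulldown would not protect you. Overall binding in a no-wash pulldown falls only about threefold, probably because the ExF anchor masks the defect, though assay format may contribute.

Copy a working native protocol without changing its parts. Measure your probe's dissociation constant with your batch of nNOS, then titrate the fragment against 1 µM fluorescein-labelled pocket probe and 4 µM His-nNOS[1–155], reading fluorescence polarization. Fit the competition constant, Kc, using that probe constant. Native material should give around 1 µM. A Kc higher than the fragment's overall dissociation constant is not in itself a sign of damage.

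If you also make the urea preparation, confirm its intact mass and compare it with the native batch in the same assay. Base your claim about the pocket on the native titration.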